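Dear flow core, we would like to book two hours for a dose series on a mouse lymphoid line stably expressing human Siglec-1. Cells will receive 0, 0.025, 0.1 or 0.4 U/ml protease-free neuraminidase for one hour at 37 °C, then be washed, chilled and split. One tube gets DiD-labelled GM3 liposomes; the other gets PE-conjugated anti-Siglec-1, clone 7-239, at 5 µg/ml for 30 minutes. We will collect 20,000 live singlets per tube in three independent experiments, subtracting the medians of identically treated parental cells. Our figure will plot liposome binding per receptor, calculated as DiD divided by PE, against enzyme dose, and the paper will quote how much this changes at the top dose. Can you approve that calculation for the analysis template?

Your ratio works if PE tracks receptor number equally well at every dose, so I am looking for anything the enzyme does besides freeing Siglec-1 to bind liposomes. Leftover neuraminidase could strip the sialic acid from GM3, but the liposomes arrive after washing and chilling, so little activity should remain. Receptor digestion is unlikely with a protease-free preparation. A less negatively charged surface could be stickier, but your identically treated parental cells account for that.

The antibody, though, lands on the same altered surface as the liposomes. On untreated cells, neighbouring sialoglycans can occupy the Siglec-1 binding site, and the enzyme removes those competitors. Clone 7-239 blocks ligand binding, so its own access may also improve as that site is vacated. Parental subtraction cannot correct this, because those cells have no human receptor to uncover.

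Would the antibody simply win anyway? It may well, since individual sialic acid contacts are weak and Siglec-1 projects far from the membrane. But those ligands are locally concentrated, and nothing you describe establishes that 5 µg/ml saturates untreated cells in 30 cold minutes. As an illustration, a true threefold gain in binding, divided by a 1.5-fold gain in staining of the same receptors, would be published as twofold. I cannot say this will happen, but it would bias exactly the number you intend to quote, and all three experiments would share the bias. Meanwhile, aliquots of one culture start with equal receptor levels, so the division may have little to correct after an hour.

Please go ahead with the booking, but I would not approve DiD divided by PE as the default. I am confident the safer template is background-subtracted DiD relative to zero enzyme, with PE plotted separately. If PE stays flat, that fold change also serves as your per-receptor figure. If PE shifts, measure surface receptor with a nonblocking antibody against an epitope away from the binding domain before quoting anything per receptor.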